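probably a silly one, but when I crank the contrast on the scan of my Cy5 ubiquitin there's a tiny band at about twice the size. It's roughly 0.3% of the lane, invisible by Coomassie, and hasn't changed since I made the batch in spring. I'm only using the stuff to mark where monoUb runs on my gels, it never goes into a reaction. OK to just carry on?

Yes, carry on. A stable band at 0.3% has no effect on marking where monoubiquitin runs. It is probably a trace of ubiquitin dimer, and fluorescence is sensitive enough to show amounts that Coomassie misses.

Just load little enough that the main band stays sharp and unsaturated, and you are unlikely to see the extra one at normal contrast.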